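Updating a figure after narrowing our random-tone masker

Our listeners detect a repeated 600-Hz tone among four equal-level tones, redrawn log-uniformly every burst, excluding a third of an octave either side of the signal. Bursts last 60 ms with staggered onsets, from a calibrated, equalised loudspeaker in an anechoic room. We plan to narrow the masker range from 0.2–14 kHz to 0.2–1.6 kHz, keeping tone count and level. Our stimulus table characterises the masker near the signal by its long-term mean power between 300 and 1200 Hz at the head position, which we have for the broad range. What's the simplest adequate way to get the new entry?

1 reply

It comes down to whether you can rescale the existing number, which works if band power is proportional to the expected number of tones falling in the band.

With log-uniform draws, you just count octaves. The broad range spans 6.13 octaves, or 5.46 after removing the two-thirds-octave protected region. The narrow range spans 3, leaving 2.33. Your 300 to 1200 Hz band lies wholly inside both and contains 1.33 available octaves. Each tone's chance of landing there therefore rises from 0.244 to 0.571, a factor of 2.34. On average, you go from about one of the four tones being in the band to about 2.3.

Could interference spoil the proportionality? Tones drawn close together will beat, and crowding makes that more frequent, but the cross terms average to zero over independent draws. Staggering the onsets changes the instantaneous overlap without changing the mean energy delivered, given that your timing stays the same.

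Spectral spread from the short bursts is also minor. A 60 ms tone has a main lobe a few tens of hertz wide, against a band 900 Hz across. A little energy crosses each edge in both directions, but both masker ranges extend well beyond those edges, so that contribution scales by essentially the same factor.

The loudspeaker and room would matter if you were moving energy onto a different part of an uneven response. Yours is equalised and anechoic, and in any case the distribution of frequencies within the band is unchanged. The same frequencies simply occur more often, so any residual ripple is already included in your old figure and cancels in the ratio.

Multiply the existing power by 2.34, or add 3.7 dB if the entry is a level, and list it as calculated from the broad-range value. I'm confident that is adequate for the long-term mean your table reports, and there is no need for a new measurement.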